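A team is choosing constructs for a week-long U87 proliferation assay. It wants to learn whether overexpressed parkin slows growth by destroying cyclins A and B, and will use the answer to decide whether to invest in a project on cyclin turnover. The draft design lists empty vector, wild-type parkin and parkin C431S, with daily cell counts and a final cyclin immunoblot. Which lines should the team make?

Question 1. If C431S cells keep their cyclins and grow normally, does that justify the turnover project?

Answer. It does not. In U87, this mutation also weakens repression of both cyclin mRNAs, so restored protein and growth could reflect restored transcription. The team must measure the transcripts in all three lines.

Question 2. If the mutant represses less, which lines should be added?

Answer. Two are needed. One stably expresses catalytically intact parkin bearing an N-terminal nuclear export signal, with relocation verified by imaging and fractionation. The other expresses wild type titrated to that fusion's much lower level. Otherwise, differences in repression or growth could simply reflect parkin dose.

Question 3. How should those lines guide the investment?

Answer. The fusion represses neither transcript and leaves cyclin A protein in place, yet still reduces cyclin B protein. Its growth curve therefore tests whether parkin can slow proliferation without repressing these genes. The team should count both added lines alongside vector, and base any commitment to turnover on cyclin B ubiquitination and half-life measurements.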